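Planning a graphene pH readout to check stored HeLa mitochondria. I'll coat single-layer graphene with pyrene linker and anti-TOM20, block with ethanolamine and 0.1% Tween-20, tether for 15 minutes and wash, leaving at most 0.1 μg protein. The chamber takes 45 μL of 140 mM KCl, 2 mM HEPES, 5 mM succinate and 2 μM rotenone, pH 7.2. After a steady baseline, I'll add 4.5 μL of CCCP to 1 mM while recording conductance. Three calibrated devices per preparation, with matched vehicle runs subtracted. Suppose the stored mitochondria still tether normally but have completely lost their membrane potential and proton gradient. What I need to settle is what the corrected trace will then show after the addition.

Graphene conductance responds to any change in nearby charge or doping, and pH is only one source of that. With no gradient left, your mitochondria have essentially nothing for CCCP to discharge, so the question is what CCCP does without them. The vehicle run removes the effects of solvent and pipetting, but nothing caused by the compound.

First, CCCP is an aromatic, electron-poor molecule that is mostly anionic at pH 7.2, and 1 mM is roughly a hundred to a thousand times the usual uncoupling concentration. It can adsorb on graphene and shift its doping. Ethanolamine caps the linker's reactive esters and Tween limits protein binding, but neither seals the surface against a small hydrophobic molecule. A shift of a few millivolts could resemble a tenth of a pH unit or more, and is quite plausible at this dose.

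Second, CCCP is an acid with a pKa near 6. You are adding about 50 nmol to 90 nmol of HEPES, of which only about 30 nmol is in the basic form. Even with help from succinate, an unneutralized stock should lower the pH by roughly 0.5 to 0.8 units. By comparison, 0.1 μg of healthy mitochondria would move only picomoles of protons on losing their gradient, enough to shift the bulk pH by roughly a thousandth of a unit or less. Their local effect could be larger, but would be brief.

Your corrected trace will therefore most likely show a clear, sustained shift, a step perhaps followed by slower drift, even though the mitochondria are dead. Its sign and size depend on the gate bias and the balance of acidification and adsorption, and it could reproduce on all three devices and pass for healthy uncoupling. Run the same CCCP addition on coated, blocked devices without mitochondria, drop to about 1 μM in pH-matched solution, and compare fresh with deliberately depolarized preparations. Use TMRE to judge the stored samples until that comparison shows a mitochondrial signal.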